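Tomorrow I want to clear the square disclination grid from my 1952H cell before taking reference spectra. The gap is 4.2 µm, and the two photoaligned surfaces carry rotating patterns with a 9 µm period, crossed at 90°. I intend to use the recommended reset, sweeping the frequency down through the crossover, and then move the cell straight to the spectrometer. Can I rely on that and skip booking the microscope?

No, I need to look. The sweep is the right choice, since simply applying a low frequency can let part of the grid return after switch-off. My gap and period are also within the range where it works. But it leaves fewer defects without guaranteeing none, and a reference spectrum needs a known texture.

First I should check the temperature. The crossover of 1952H is 1.74 kHz at 20 °C, and my range must still bracket it after drift and drive heating. I'll go from 5 kHz to 1 kHz at a constant 8 Vrms, hold at the bottom and switch off, allowing tens of seconds for switching.

The inspection that counts comes after relaxation at zero field. Disclinations can be faint between crossed polarizers, so I'll also look without them. Dark, winding bands between crossed polarizers belong to the expected texture and aren't disclinations.

If grid patches survive, I'll confirm that I passed through the crossover, then try a slower sweep or higher voltage first. I'm booking the microscope and will record spectra from an area I have seen to be clear.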